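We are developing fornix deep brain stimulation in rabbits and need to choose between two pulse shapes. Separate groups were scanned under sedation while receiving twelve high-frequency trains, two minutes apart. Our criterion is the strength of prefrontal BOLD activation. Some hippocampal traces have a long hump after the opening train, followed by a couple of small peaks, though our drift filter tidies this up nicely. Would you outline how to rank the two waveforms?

The hump your filter removes may be the signature of afterdischarges. In rats, sessions that start this way have larger late hippocampal responses and can have weaker prefrontal activation. A waveform could therefore lose your ranking just because its group happened to include more of them. This is known only from small rat groups under medetomidine, so seek electrophysiological confirmation in rabbits.

Return to the unfiltered hippocampal traces and normalize them to the prestimulation baseline. Without knowing the waveform, time each first response's recovery. If the times separate into two clusters, tag each session as prolonged or brief, and attach that tag to its prefrontal data.

Express every response as percent change from its preceding 12 seconds. For your two-minute spacing, plot amplitude against train number to find the plateau, then average those trains per rabbit. Rank the waveforms within states, fitting amplitude ~ waveform × state if both classes are large enough.

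Alongside this, report the overall comparison and each waveform's state counts. If one shape triggers afterdischarges more readily, that matters for your choice and can bias the within-state ranking.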